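How much does a targeted change really take away? Immunologists knock down Sec22b to interrupt deliveries from the endoplasmic reticulum, and then measure antigen presentation. Endosomes carrying a peptide-trimming enzyme can nearly vanish too, possibly through misrouting. Since presentation also depends on that enzyme, the deliveries may seem more important than they are.

Virologists mutate a patch of HIV integrase to learn what its binding to RNA does. The same patch holds a host protein, INI1, so both contacts fail, while tests of folding and catalysis can look normal. In each case, routine controls miss a second loss, and the first is blamed for everything.

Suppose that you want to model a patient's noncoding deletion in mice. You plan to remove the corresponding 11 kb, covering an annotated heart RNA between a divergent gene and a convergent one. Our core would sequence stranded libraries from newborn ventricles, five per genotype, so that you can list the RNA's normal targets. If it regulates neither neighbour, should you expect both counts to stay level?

Here the RNA is the intended loss, like the delivery route or the RNA contact. The unnoticed one could be termination signals on both strands, and confirming that the exons are gone won't reveal it. Promoters outside the annotation may survive and make longer transcripts found only in mutants.

The analogies can't give a direction, which depends on strand. An extension on a neighbour's own strand can raise its count, even if that gene is divergent, while one on the opposite strand may lower it. Evidence is too thin to predict frequency or size, but either gene could join your target list falsely.

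We therefore advise viewing each strand's uniquely mapped coverage through both neighbours, in wild type and mutant, magnified enough to show faint intergenic signal. Mark transcripts that start outside the deletion and normally finish inside it, and see where they finish in mutants. Confirm any that reach a neighbour by strand-specific RT-PCR, and list that gene as affected by the allele, with normal regulation undetermined.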